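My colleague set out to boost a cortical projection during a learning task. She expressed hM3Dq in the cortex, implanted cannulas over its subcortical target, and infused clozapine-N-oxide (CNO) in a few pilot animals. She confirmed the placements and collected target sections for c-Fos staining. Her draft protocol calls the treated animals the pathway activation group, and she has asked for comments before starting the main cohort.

The group's name claims something the pilot cannot show. Terminal hM3Dq can weaken transmission, and c-Fos does not measure release. For rat ventromedial prefrontal synapses in basolateral amygdala slices, a reasonable provisional expectation is about two-thirds of baseline. Support is sparse and findings vary between labs, so she needs to establish the direction in her own projection.

She should add channelrhodopsin, prepare channelrhodopsin-only controls, and allow about six weeks for expression. In target slices without the source cell bodies, she should evoke submaximal excitatory currents with light pulses paired at 50 ms. Five stable baseline minutes should precede 10 μM CNO, with the final five minutes providing the drug average. The percentage change, 100 × (CNO − baseline)/baseline, needs a two-sided test.

A diminished first current with an increased second-to-first ratio points toward reduced release, provided controls remain unchanged. Comparing drug-free ratios between groups also checks for effects of expression alone.

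I would approve the activation cohort only if the currents grow. Otherwise, she should validate another way to drive the pathway.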